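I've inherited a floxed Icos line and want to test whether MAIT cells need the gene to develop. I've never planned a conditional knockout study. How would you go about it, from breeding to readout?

I'd cross it to CD4-Cre, which deletes by the double-positive stage, when MAIT cells are selected. PLZF-Cre looks more selective, but it can delete late and incompletely in iNKT cells and might do so here too, hiding an early requirement. First confirm which exons are floxed, that any selection cassette is gone, and that the background is B6. Two generations give you Cre-positive homozygous floxed mice. Mate these to Cre-negative homozygous floxed partners for littermate controls, allowing eight or nine months overall, and genotype for the deleted allele to catch germline recombination.

Meanwhile, request mouse MR1 tetramers loaded with 5-OP-RU and the 6-FP control from the NIH Tetramer Core, and practise on wild-type lung. MAIT cells are scarce in B6 mice, so the thymus usually needs magnetic tetramer enrichment.

Start with six to eight sex-matched mice per genotype at about eight weeks, co-housed because microbiota affect MAIT numbers. Count live, B220-negative, TCR beta-positive, tetramer-positive cells in thymus, spleen, liver and lung. Use CD24 and CD44 for developmental stages and T-bet and ROR gamma t for subsets, and confirm ICOS loss on the MAIT cells themselves at each stage, since protein can linger after deletion.

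A thymic deficit points to development, whereas a purely peripheral one suggests maintenance or homing. If numbers are normal but early stages retain ICOS, check germline knockouts before calling the gene dispensable. Because CD4-Cre deletes in all alpha beta T cells, follow any phenotype with 50:50 congenically marked marrow chimeras to test whether it is cell intrinsic, and check Cre-only controls.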